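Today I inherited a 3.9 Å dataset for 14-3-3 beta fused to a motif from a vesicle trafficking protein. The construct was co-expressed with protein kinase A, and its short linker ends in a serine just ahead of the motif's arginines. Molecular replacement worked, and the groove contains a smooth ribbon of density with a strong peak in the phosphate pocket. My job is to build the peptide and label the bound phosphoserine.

I cannot simply copy a consensus complex, because that linker serine might be phosphorylated and bound backwards, looking much the same at this resolution. I will trace density from each nearby subunit's conserved C-terminal tryptophan, including symmetry mates, and count residues to the phosphate. A continuous path too short for the intended serine implicates the linker. I will refine feasible candidates identically in both directions and report ambiguity if they tie. Evidence for such reversal is limited, so I will test it with a linker lacking serine and threonine and see whether the density changes.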